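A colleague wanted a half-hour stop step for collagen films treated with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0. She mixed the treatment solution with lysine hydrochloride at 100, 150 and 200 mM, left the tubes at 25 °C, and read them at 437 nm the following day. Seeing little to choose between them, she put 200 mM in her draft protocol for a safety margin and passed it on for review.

Choose the dose from readings taken during the first half hour, and extend the range downward. Next-day tubes show how far the reaction goes and hide how long it takes. Her safety margin also adds chloride, and salt can slow coloration enough for 200 mM to fall behind 20 mM.

She should repeat the work with replicates at 20, 50, 100, 150 and 200 mM, holding pH at 7.0. A further tube with 50 mM plus 150 mM NaCl will point to salt if it slows toward the 200 mM tube. She should read the clear solutions every five minutes to 30 minutes, then at one and 24 hours. Dividing each baseline-corrected reading by the shared high-dose endpoint gives apparent conversion, and the best value at 30 minutes identifies her dose.

It will plausibly be near 50 mM, though support for that number is slim. The films will still need washing and a check that their stiffness is stable. Because color is indirect, a residual aldehyde assay should settle any critical decision.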